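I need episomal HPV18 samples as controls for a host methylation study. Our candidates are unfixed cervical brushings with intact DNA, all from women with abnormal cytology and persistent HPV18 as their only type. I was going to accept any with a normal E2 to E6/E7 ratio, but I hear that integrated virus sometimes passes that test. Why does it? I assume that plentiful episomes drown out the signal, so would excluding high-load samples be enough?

It would not. About a quarter of integrations pass the E2 test, and the main reason is well understood: most of those viruses break outside E2, leaving your amplicon whole at any load. The masking you describe also happens. Roughly a tenth of copies must be disrupted to register, and above about 40 copies per cell E2 misses more than half of integrations.

Deal with breakpoint position first. Use HPV18-specific primers and hydrolysis probes for E1, E2, E4/E5, L2 and L1, with 1–2 kb products that jointly cover that stretch. Quantify each on its own standard curve and divide by E6/E7. Make sure that intact plasmid in human DNA stays at or above 0.9 and that a known integrant drops. Then reject any candidate with even one ratio below 0.9. This leaves fewer than a tenth of integrations undetected and sacrifices hardly any good controls.

Keep your load filter too, since a quarter or so still escape in high-load samples. Enrol, as presumed episomal, the brushings that pass all five ratios and carry under about 40 copies per cell.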